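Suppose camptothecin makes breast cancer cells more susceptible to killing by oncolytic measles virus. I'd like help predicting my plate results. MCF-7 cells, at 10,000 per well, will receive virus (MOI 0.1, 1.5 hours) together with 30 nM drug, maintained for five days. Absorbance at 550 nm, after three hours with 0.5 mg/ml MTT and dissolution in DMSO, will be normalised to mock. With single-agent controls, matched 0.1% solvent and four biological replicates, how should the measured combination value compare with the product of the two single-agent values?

I start with what the product represents. If drug and virus act independently, their fractional signals should multiply, so illustrative single-agent values of 0.7 and 0.6 would predict 0.42. Sensitisation means that cells surviving the drug are more readily killed by virus, which should push the combination below that figure.

I do wonder whether slowed division or metabolism could mimic this, since MTT reports total reducing activity and 30 nM camptothecin will probably restrain growth over five days. However, that effect is already in the drug-only value, just as metabolic suppression by infection is in the virus-only value. To mislead me, there would have to be a substantial extra suppression specific to the combination, without extra death. Five days allows several rounds of measles spread and the collapse of syncytia, and dead cells reduce little MTT, so I expect real cell loss to dominate any such effect. Enlarged, arrested cells can actually reduce more MTT each, which would tend to understate the loss.

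I also consider crowding, because 10,000 cells in a 96-well plate could approach confluence by day five. A plateau in the mock signal would inflate both single-agent fractions and could exaggerate the apparent interaction. That would matter if the mock wells plateaued days early, but MCF-7 cells grow fairly slowly and keep packing together. I expect a modest effect on the size of the gap, without a change in its direction.

Given your supposition, I predict that the measured combination value will be lower than the product of the two single-agent values, and so lower than either alone. After blank subtraction and normalisation to solvent-matched mock, the ratio of observed to predicted signal should be below one. In my illustration, that might mean roughly 0.2 to 0.3 against 0.42, although the actual margin depends on how strong the sensitisation is. I would describe it as a greater-than-independent reduction in MTT viability, consistent with enhanced killing.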